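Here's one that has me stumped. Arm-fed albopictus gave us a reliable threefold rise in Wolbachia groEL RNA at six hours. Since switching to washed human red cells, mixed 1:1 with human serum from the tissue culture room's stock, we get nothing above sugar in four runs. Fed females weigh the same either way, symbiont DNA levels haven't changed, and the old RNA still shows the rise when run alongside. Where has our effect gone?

My best bet is the serum. Tissue culture stocks are often heat-inactivated at 56°C for 30 minutes, which destroys complement activity and other heat-sensitive factors that an arm feed delivers intact. Without them, Wolbachia transcripts in albopictus can stay at sugar levels even after a full meal, though which factor matters is uncertain. Check the label or ask whoever aliquoted it. Your controls already argue against meal size, symbiont load and the qPCR.

In order, I'd consider these causes:

- The serum was heated or stored too long. Replace it with fresh, unheated serum, or unheated serum frozen once at −80°C. Check for added antibiotics too.
- The response needs platelets, white cells or plasma factors lost during washing and clotting. Fresh, lightly heparinised whole blood should restore it.
- The meal temperature differs. Since groEL is a heat shock gene, a cool feeder could blunt it, so confirm 37°C at the membrane.

To separate them, feed one cohort your red cells with stock serum, fresh serum, or that same fresh serum heat-inactivated. Add whole blood, arm-fed and sugar groups, with at least four pools of five abdomens each. Collect at six hours, freezing extras at three and twelve in case the peak has moved.

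If fresh serum works and heating abolishes the rise, you have both a fix and a lead on the mechanism. If only whole blood works, use that. If only the arm works, look at temperature and host cues, and keep arm feeding for this experiment.

If the stock was heated, report your four runs as no detectable change after a meal containing heat-inactivated serum. Conclusions about blood feeding need the unheated group.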